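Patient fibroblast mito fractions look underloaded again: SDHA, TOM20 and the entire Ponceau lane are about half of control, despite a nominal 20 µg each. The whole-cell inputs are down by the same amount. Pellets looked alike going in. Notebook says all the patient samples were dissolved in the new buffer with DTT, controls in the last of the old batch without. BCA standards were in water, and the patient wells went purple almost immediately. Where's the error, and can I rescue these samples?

The error is almost certainly DTT in the BCA assay. It reduces copper just as protein does, giving that instant purple, so you overestimated the patient concentrations and loaded too little. The matching drop in Ponceau and whole-cell inputs fits this. To confirm, assay both buffers alone at your usual dilution, and only the new one should turn purple.

The samples should be fine. Remeasure patients and controls together by Bradford if the detergent level allows, or with a reducing-agent-compatible BCA within its DTT limit, making standards in the matching buffer. Otherwise, precipitate an aliquot of each with four volumes of cold acetone for an hour at -20°C, spin, wash, and redissolve in DTT-free buffer with 1 to 2% SDS for ordinary BCA. Simply subtracting a DTT blank isn't reliable.

If everything is already in loading buffer, use whole-lane Ponceau intensity to adjust the volumes, which will mean about twice as much patient sample, or half as much control if material is short.

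Before rerunning, bring the controls to the same final DTT concentration. Judge any real SDHA or TOM20 difference against total protein on the new blot, since either marker could change in patient cells.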